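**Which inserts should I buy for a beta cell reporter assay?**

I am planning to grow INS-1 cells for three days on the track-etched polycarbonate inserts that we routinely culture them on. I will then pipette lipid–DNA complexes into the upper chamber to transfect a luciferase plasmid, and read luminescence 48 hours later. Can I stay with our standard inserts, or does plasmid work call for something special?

**Best answer:** Your standard inserts are fine.

There is a situation in which polycarbonate is a poor choice for getting plasmid into these cells. It arises in nanoelectroporation, when INS-1 cells are centrifuged onto the membrane and, minutes later, electrical pulses drive DNA up through its pores. Plain plastic gives very weak delivery there, as do PVP and fibronectin coatings, and people should add about 12 nm of alumina by atomic layer deposition.

What settles your case is that you are adding lipid complexes from above. They reach the exposed tops of the cells through the medium and are taken up there. The DNA never has to cross the insert, and no pulse is involved. Your membrane only needs to support the culture, which it already does in your routine work. The nanopore effect gives you no reason to pay for a coating.

Seed as you normally would, follow the reagent maker's directions for the lipid-to-DNA ratio, include your usual controls, and order the same inserts again.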